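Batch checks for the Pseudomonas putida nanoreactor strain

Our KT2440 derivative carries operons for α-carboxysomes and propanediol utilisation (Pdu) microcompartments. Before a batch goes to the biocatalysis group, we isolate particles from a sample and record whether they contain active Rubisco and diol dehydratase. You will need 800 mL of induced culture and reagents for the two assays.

1. Halve the culture before lysis, because either compartment's purification can miss the other, even when sizes match and shell proteins are shared.
2. Give one half the standard carboxysome procedure (sonication, 47,000 × g pelleting, sucrose gradient).
3. Give the other the standard Pdu procedure (B-PER II and lysozyme, 20,000 × g pelleting).
4. Change neither recipe, since their selectivity is unexplained and a hybrid might lose either population.
5. Assay both enzymes in both preparations to see what each recovered. Selectivity is unverified in P. putida, so check it with single-operon strains.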